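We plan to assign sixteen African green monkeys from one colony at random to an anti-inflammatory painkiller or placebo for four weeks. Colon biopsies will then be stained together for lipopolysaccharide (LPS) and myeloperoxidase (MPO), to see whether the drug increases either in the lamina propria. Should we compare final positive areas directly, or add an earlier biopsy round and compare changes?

Best answer: Comparing groups by a raw score is risky if one of them naturally has more of something that feeds it, since that head start passes for an effect. Your species is a good example. Healthy green monkeys show more colonic LPS and MPO than healthy rhesus, reaching the levels of some with chronic SIV, despite sound epithelium and next to no LPS in distant nodes.

For that to bias a result, though, the high background has to belong preferentially to one group. You are drawing both arms at random from one colony, so their starting levels differ only by chance, which the ordinary statistical test allows for.

Compare the final values directly, and spare the animals another procedure. Average percentage positive area over 9–12 fields at 200×, treat each monkey as one replicate, and report the difference between arms with its confidence interval.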